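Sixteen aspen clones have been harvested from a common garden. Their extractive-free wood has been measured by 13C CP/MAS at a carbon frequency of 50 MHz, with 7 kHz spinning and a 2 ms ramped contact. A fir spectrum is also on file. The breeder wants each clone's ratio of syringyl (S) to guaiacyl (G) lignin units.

Each S unit contributes two carbons near 153 ppm, and each G unit contributes two near 148.5 and 146.5 ppm. Under these conditions, both cross-polarize about equally, with response k per carbon. The areas are therefore A(153) = 2kS and A(148.5) + A(146.5) = 2kG, giving

S/G = A(153) / [A(148.5) + A(146.5)].

Suppose we instead removed G by subtracting scaled fir. If fir carries excess 153 ppm area f per unit of G area, the remainder is 2kS − 2kfG, which understates S. This probably explains why subtraction roughly halves ratios while largely preserving their order.

The areas must therefore come from the aspen itself. Because the clones share the same units, their spectra should share peak positions, widths and shapes. Establish these on one representative spectrum with pseudo-Voigt peaks, including overlapping neighbors and allowing shifts of about 0.1 ppm. Then fit all sixteen, varying amplitudes alone.

Overlap makes starting values matter, so average about seven complete runs begun at 90% to 10% Gaussian. These assumptions have not held equally well everywhere, so test a few clones against HSQC.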